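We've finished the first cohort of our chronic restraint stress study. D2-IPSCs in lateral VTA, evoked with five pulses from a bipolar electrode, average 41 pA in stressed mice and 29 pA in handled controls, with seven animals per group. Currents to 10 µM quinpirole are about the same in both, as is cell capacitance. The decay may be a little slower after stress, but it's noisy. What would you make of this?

My best bet is that more transmitter reaches the receptors after stress, through greater release or slower uptake. The matching quinpirole currents argue against a change in maximal D2/GIRK signaling, but 10 µM is saturating and could hide greater sensitivity. First check that the 40% increase holds with mouse as the unit.

In the next cohort, record blind, fix the electrode distance and run short input-output curves, since placement alone could produce 12 pA. Then block DAT with 1 µM GBR12909. If amplitude and decay converge between groups, uptake is the likely explanation, while a persistent gap favors release. Average five to ten sweeps and measure half-width and charge, which are steadier than decay fits. In separate slices, test sensitivity with about 100 nM quinpirole followed by 10 µM.

The extra transmitter needn't come from dopamine neurons. Your electrode also recruits noradrenergic fibers, which adapt to chronic stress, and noradrenaline can activate D2 receptors. Suppress their release with 1 µM UK14,304, then reverse with 1 µM idazoxan. Losing the group difference would implicate them, although dopamine neurons can also respond to alpha-2 agonists. Selective optogenetic stimulation of dopamine neurons is the cleaner follow-up.

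For now, I'd report a larger evoked D2-IPSC with an unchanged maximal agonist response.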